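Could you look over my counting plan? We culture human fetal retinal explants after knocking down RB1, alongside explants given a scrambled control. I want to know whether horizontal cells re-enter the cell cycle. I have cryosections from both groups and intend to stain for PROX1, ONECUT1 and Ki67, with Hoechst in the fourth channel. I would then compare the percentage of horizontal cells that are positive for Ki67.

You could end up reporting dividing cone precursors as dividing horizontal cells, because RB1-deficient cone precursors can express both PROX1 and ONECUT1. Swap ONECUT1 for a cone marker, such as RXRγ, on the same section. Verify that it labels the proliferating cones and spares control horizontal cells. Inspect each nucleus in depth, set double-positive cells aside, and calculate the Ki67-positive fraction among PROX1-positive, cone-negative cells. Check any cycling remainder with VSX2 for progenitors. This approach is unvalidated in explants, so report how often the markers overlap in each group.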